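A pull-down is meant to show whether two proteins still bind. I have been reading about an Alix fragment that grips its partner, Gag, at two sites. A mutation can destroy one contact while the other keeps the test positive, making the damage invisible. Any overall readout can conceal a loss when something else sustains it.

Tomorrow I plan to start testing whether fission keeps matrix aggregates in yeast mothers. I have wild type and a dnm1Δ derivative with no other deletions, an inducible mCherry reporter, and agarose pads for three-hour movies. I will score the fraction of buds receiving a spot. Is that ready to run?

My score is an overall readout too. Fission is my broken contact, and the remaining grip comes from nets, which unchecked fusion creates and in which aggregates cluster. Retention could look normal or even improved, and I would wrongly dismiss fission.

So I need more strains first. I will delete FZO1 in my dnm1Δ stock, giving tubular mitochondria without nets, and make that the real test. Separately I will delete MGM1 in the same stock, which is thought to partition the matrix, to probe leftover clustering there. I will look for slower clustering together with increased inheritance, remembering that both strains also lack fusion.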